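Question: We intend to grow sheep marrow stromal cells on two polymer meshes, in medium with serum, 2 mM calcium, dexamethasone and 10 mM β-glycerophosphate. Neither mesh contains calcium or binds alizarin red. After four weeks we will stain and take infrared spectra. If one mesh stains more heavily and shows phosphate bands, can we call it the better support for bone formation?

Best answer: Most people would ask about background staining, but your meshes don't bind the dye. My concern is that you would be ranking by quantity under a single, strong forming condition. Once a process is pushed beyond its useful range, what accumulates may be by-product. DNA origami kept warm long after folding mostly gains aggregates, probably because finished structures cling to each other.

Your equivalent of those aggregates would be nonspecific calcium phosphate precipitate, which stains and can escape detection by infrared. You might therefore select the mesh that best collects it. In human marrow monolayers, moreover, β-glycerophosphate yields a phosphate dose that changes with donor, culture age and feeding, and that dose influences osteoblast markers. Adding markers wouldn't settle your question.

For sheep cells on meshes this is a suspicion, and labs disagree even about human cells. Test it with 3 mM sodium phosphate, pH 7.4, in place of β-glycerophosphate, titrating around that dose and including cell-free meshes. Wash in Tris-buffered saline, extract in 1 M hydrochloric acid for 48 hours at 37 °C, and determine calcium and phosphate colorimetrically. Report both amounts, and treat a molar calcium-to-phosphate ratio far below 1.63 as probable precipitation.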